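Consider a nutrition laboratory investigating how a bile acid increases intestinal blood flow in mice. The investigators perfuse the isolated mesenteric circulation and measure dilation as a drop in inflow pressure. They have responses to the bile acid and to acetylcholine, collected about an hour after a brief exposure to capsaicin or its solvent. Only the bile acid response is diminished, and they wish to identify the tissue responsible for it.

Acetylcholine relaxes vessels through several pathways, so a normal total response does not establish that each is intact. In rat mesentery, capsaicin discharges calcitonin gene-related peptide (CGRP), leaving little stimulated endothelial nitric oxide (NO) an hour later. Prostanoids and hyperpolarization sustain the acetylcholine response, while an NO-dependent dilator may fail and appear neural. These findings come from a single laboratory, and mice require their own check, starting from the rat conditions.

Examine NO separately in companion preparations, before treatment and at the usual dosing time, with solvent controls. Block prostanoids with 10 µM indomethacin, begun 15 minutes beforehand and maintained. Disable hyperpolarization with 70 mM KCl, exchanged for equimolar sodium. Apply 100 nM acetylcholine for one minute and, separately, the NO donor SNAP at 300 nM for two minutes. Loss of only the acetylcholine response locates a defect in the endothelium.

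Next, compare bile acid responses after capsaicin and solvent at equal phenylephrine tone, under indomethacin plus 100 µM nitro-L-arginine (at least 45 minutes). A surviving difference favours nerves, whereas its absence leaves both explanations open. Corroborate with 300 nM CGRP(8–37) in preparations given no capsaicin.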